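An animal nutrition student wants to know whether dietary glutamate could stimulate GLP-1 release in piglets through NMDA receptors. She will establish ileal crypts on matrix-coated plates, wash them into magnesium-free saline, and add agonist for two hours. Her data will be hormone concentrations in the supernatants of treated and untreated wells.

**What could spoil this experiment?**
Adherent primary gut crypts can detach rapidly in Mg²⁺-free buffer. She should check whether piglet cultures do too.

**How should she check?**
She should assay spare wells at 0 and 1.2 mM Mg²⁺, matching temperature, pH and handling, and count the same fields before and afterwards. This tests magnesium dependence, leaving the suspected role of integrins unproven.

**What if only the magnesium-free wells lose crypts?**
Mouse GLUTag cells tolerate that buffer, but her question concerns pigs. She should step magnesium down and try the lowest level preserving attachment, viability and basal secretion.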